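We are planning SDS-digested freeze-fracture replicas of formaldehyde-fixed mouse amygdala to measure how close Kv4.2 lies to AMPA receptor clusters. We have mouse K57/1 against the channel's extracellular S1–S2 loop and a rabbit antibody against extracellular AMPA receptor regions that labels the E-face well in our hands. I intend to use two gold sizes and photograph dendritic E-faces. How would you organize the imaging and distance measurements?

Collect matched complementary replicas, because your two labels will probably lie on opposite faces. K57/1 labels the protoplasmic face (P-face) in fixed rodent amygdala, even though its immunogen is extracellular. Photographing only E-faces could miss essentially all its signal and suggest that Kv4.2 is absent around synapses.

Begin with a single-label pilot and inspect both faces. Include identically prepared Kv4.2 knockout tissue and an antibody to the channel's intracellular C-terminus. P-face gold is credible if it vanishes in the knockout and matches the second antibody's distribution. This pilot matters because the reversal is unexplained and thinly documented.

If it confirms the P-face, retain both halves of each fracture in a double-replica holder. Label them, find the same dendrite in each, mirror one image, and align the pair using membrane contours. Outline the receptor cluster on the E-face and transfer that outline to the matching P-face. Then measure from each Kv4.2 particle to the nearest cluster edge, reporting your alignment error alongside the distances.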